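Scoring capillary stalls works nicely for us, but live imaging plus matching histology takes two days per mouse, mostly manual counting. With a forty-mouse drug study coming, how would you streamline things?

I'd have software find candidate stalls and a blinded person confirm them, since counting is your bottleneck. Motion-correct the stacks, segment vessels with ilastik or DeepVess, and skeletonise them in Fiji to get the total segment count automatically. Then flag segments with persistent dark gaps and review those as short clips. If detection proves unreliable, keep the automated denominator and score a random sample of segments by hand.

Validate on five or six mice you've already scored, covering high and low stall rates. Look particularly for missed stalls, then freeze the settings. Subsample those datasets to see how few stacks give a stable estimate, remembering that at a 1% stall rate, 1,000 capillaries yield only ten events.

For histology, fix and bank the brains, stain in balanced batches, and run three or four matched sections per mouse through a slide scanner and QuPath. Reserve vessel-by-vessel matching for a preselected few per group. If matching mainly identifies the blocking cells, rhodamine 6G and Hoechst during imaging can replace much of it.

Stagger dosing so you can image three or four mice daily, mixing treatment groups and keeping anaesthesia, temperature and time since dosing constant. Process overnight so bad stacks show up promptly, and have a second scorer check 10% of the raw stacks, in case the drug changes how well detection works.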